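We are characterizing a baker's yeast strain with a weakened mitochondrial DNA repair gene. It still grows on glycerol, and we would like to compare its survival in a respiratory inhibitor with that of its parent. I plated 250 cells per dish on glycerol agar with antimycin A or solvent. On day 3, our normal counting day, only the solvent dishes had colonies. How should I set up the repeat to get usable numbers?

Change the counting day first. A yeast cell that survives but buds very slowly leaves nothing visible by day 3, so two blank dishes can conceal very different survival. Keep the inhibitor in the agar, because treating briefly and washing would test recovery instead.

Plate both strains on several concentrations, retaining your present one, and prepare extra dishes for microscopy. Count solvent dishes on day 3, and record the treated dishes then as well. Return the treated dishes to the incubator, protected from drying. Every couple of days, examine the extras for enlarging clusters of budding cells. When those become countable colonies, score both strains together, including the tiny colonies.

For each strain, divide the treated count by the solvent count and multiply by 100, stating both counting days. Abundant early growth points to resistance, while growth that appears only late points to tolerance.

I cannot promise that your mutant has hidden survivors, which is why the microscopy matters. Late colonies could also come from cells that paused until the antimycin decayed.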